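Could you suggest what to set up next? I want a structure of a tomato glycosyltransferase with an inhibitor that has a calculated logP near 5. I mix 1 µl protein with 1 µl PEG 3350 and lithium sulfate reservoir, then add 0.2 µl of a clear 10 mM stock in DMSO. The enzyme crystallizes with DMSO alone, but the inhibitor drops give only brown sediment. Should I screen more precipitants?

Change the stock solvent first. Once diluted, DMSO probably cannot keep your inhibitor dissolved, and heavy precipitation can prevent crystal growth. Sediment in a drop made without enzyme would support this.

Dissolve dry inhibitor at 10 mM in 25% Cremophor EL, 24.5% ethanol and 40% PEG 400 by volume, with 5 mM Tris-HCl pH 8.0. Add 0.2 µl to each 2 µl drop. The surfactant probably holds the compound in micelles. Evidence for this recipe is thin, so run DMSO drops alongside, and confirm binding with an omit map.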